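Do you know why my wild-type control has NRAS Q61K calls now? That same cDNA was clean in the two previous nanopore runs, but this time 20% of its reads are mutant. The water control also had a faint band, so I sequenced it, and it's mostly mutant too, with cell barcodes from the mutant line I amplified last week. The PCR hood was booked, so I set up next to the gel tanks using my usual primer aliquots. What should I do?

This is almost certainly carryover of last week's mutant amplicon. The mutant line's barcodes in your water control identify the source, and the band shows it was present during PCR. It probably came from the gel area, and your primer aliquots may now be contaminated too.

1. Set aside this run's genotypes, including samples that look sensible. The two earlier runs should stand if their controls were clean.

2. Check the barcodes on the mutant reads in your wild-type control. Most should match the mutant line, although chimeras can put the mutation on genuine control barcodes. That is why barcode filtering is only good enough for a provisional look.

3. Discard the primer aliquots, water, polymerase mix and tips opened at that bench, plus any beads and ethanol used for the batch. Replacing them is quicker than finding the culprit. Reorder primers if the stocks were exposed.

4. Clean surfaces, racks and pipette exteriors with fresh 10% bleach for ten minutes, then wipe with water. Ethanol does not destroy DNA, and UV alone is unreliable. Keep anything used near the gels out of the hood.

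5. In the hood, with a clean coat, dedicated pipettes and filter tips, set up three water controls using fresh reagents. Take them through every PCR round. If the product returns, swap reagents one at a time or set up in another room.

6. Once the blanks are clean, test the wild-type cDNA, ideally beside an unopened aliquot. Sequence the blanks too, since a gel misses low-level contamination. Mutant reads only in the opened cDNA mean that tube is contaminated.

7. Repeat the samples from original cDNA on a new flow cell, as washed cells retain some library.

If irreplaceable cDNA is contaminated, use a gene-specific primer outside the old first-round amplicon, so the carryover cannot amplify exponentially. In future, keep single-use aliquots, rotate sample indexes between runs, and use an amplicon-free room when the hood is booked.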